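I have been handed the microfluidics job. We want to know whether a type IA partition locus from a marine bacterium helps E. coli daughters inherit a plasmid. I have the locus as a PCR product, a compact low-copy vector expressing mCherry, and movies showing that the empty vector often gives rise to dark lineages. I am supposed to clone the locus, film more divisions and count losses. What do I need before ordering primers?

Loss counts reflect replication as well as partitioning. ParB spreading from parS could silence my replication gene, making a good locus look useless. I'll bracket the whole locus with two symmetric, high-affinity lac operators, leaving the replicon, marker and mCherry outside, so that bound LacI can block it. Above all, I need lacIq on the backbone, since operators with only host repressor may rescue nothing. No inducer goes into the feed. This design has had little testing, so I'll film empty and locus-bearing vectors, each with and without lacIq.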